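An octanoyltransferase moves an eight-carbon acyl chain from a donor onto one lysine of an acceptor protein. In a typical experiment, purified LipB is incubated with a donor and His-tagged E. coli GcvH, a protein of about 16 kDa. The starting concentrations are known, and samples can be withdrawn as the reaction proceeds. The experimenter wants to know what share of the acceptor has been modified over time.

1. **The rate sets the sampling.** Combine 5 µM LipB, 25 µM GcvH and 75 µM octanoyl-CoA in 50 mM Tris-HCl, pH 8.0, and 200 mM NaCl at 30 °C. The donor is well above its Km of roughly 12 µM, so turnover near 0.2 per minute yields up to about 1 µM product per minute. Sample frequently for thirty minutes and finish at two hours.

2. **Denaturation preserves each time point.** Add aliquots directly to SDS loading buffer, to 1× final, and keep them at −20 °C.

3. **The two forms migrate differently.** An extra 126 Da would suggest an undetectable upward shift. However, mobility tracks mass only when proteins bind SDS in similar proportion, and small acidic proteins bind it poorly. Octanoyl-GcvH in fact forms a separate band below apo-GcvH, for reasons not yet established. Use 12% SDS-PAGE, which resolves them better than 12% native PAGE. Denser native gels might also serve, but would need testing.

4. **Controls establish identity.** Since the ladder can mislead, locate the upper band with apo and no-enzyme lanes. Tune loading and run length until apo protein mixed with endpoint product gives a clean doublet. If the donor is octanoyl-acyl carrier protein, run it alone too, because it appears near 18 kDa, close to GcvH.

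5. **Band intensities give the fraction.** Every GcvH molecule lies in one of two bands, and loading errors scale both equally. Leaving out LipB, it follows that:

   fraction modified = lower / (upper + lower).

6. **The formula needs calibration.** It assumes equal, linear staining, and the shift is established only qualitatively, so run known mixtures. Also quench selected separate aliquots in 0.1% trifluoroacetic acid for C18 HPLC with an acetonitrile gradient. Integrate at 220 nm, taking the earlier peak of the pair as apo. Use HPLC for kinetic constants and intact mass for product identity.

For another acceptor or acyl chain, test standards on both gel types first.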